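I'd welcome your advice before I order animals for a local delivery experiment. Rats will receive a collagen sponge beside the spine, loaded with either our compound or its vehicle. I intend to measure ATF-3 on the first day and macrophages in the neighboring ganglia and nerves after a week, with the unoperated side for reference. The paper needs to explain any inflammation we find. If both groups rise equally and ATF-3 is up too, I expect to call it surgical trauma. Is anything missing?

You need a group that has the operation and receives no sponge. At this site in rats, a collagen sponge holding only buffer increases macrophages in ganglia and spinal nerves at one week, over and above the increase from surgery. Both of your groups would carry such an implant, so their agreement could conceal a response to your delivery system. The unoperated side is no help in separating the causes, as it receives neither.

ATF-3 will not settle the matter. Its rise at 24 hours is much the same whether or not a sponge goes in, while the later macrophage counts differ.

My plan would be this.

1. Randomize rats among three arms: operation only, sponge with vehicle, and sponge with compound. Use the same incision, dissection and closure for all.
2. Test your own sponge and vehicle, which may not behave like other products. About five rats in each of the first two arms is a sensible start.
3. Harvest ganglia and nerves on day 7. Use additional animals for the early ATF-3 measurement, and treat it as its own outcome.
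4. Stain evenly spaced sections for ED1 (CD68), mask the labels, and count positive cells per unit area. Calculate one ganglion value and one nerve value per rat. Don't rely on bulk CD68 mRNA, which can give an unclear answer despite an excess of cells.
5. Set the vehicle arm against the operation-only arm. Credit a clear excess to sponge and vehicle together, without calling it harmful on numbers alone. If there is no clear excess, say that no implant effect was detected at that time and sample size.
6. Set the compound arm against the vehicle arm to obtain the compound's contribution.

With your original two arms, you could describe a shared rise only as the joint result of surgery and implant. Since your paper has to explain the inflammation, order animals for all three.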